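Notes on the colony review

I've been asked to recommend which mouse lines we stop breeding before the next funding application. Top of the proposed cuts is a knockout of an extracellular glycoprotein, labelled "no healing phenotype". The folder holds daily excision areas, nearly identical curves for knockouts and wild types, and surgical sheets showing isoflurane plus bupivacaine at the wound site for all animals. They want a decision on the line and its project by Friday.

The cut depends entirely on that label, and the label depends on wounds treated with bupivacaine. My first instinct is that everyone got it, so it's fair. But it can suppress early closure for days and wipe out the lead that wild types would have had. Normal closure dates wouldn't reassure me, because the wounds can catch up. We could be discarding a real phenotype.

I shouldn't assume that we are, either. The evidence is slim and other labs' findings are inconsistent. I need a direct check here before the breeders go.

1. I'll request a single cohort with each genotype randomly split between saline and bupivacaine. Our vet will need to agree on substitute analgesia, identical across arms because it could have its own effect on healing.
2. I'll calculate f(t) as the area on day t over the area on day 0, then total [f(t) + f(t+1)]/2 across daily intervals. Days 0–5 get their own analysis.
3. Counting mice rather than wounds, I'll estimate (knockout − wild type) with saline minus (knockout − wild type) with drug, plus its confidence interval. The old files give me a starting variance for sizing that contrast.
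4. I'll set the two wild-type arms side by side. If the drug slows them and also compresses the genotype gap, the label probably reflects masking.
5. I'll check how much glycoprotein our background expresses. Low expression could also give a null result, so any broad claim needs a second strain.
6. If knockouts lag, I'll attempt rescue with purified protein versus vehicle on paired wounds.

On Friday I'll recommend keeping enough breeders for this experiment. I'll also change the label to "No difference detected under local bupivacaine, which may mask one; contribution unresolved." If the saline comparison then rules out a worthwhile effect, I can support retiring the line on this background.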